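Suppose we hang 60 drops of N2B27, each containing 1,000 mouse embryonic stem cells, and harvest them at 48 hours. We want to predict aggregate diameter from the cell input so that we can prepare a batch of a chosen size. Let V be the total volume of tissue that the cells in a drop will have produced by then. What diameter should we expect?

A single sphere would have diameter D = (6V/π)^(1/3). That suits drops with serum and LIF, but N2B27 drops produce several unequal aggregates.

Assume, purely for calculation, that k equal spheres share V. Then kd³ = D³, so d = D × k^(-1/3). With four, each is about 63% as wide as predicted. Cell input alone therefore cannot fix diameter.

Non-adherent, round-bottomed 96-well plates give k = 1, making them the best bet, though they are not proven better or more uniform in matched conditions. Seed counted cells into those wells and measure the resulting diameters.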